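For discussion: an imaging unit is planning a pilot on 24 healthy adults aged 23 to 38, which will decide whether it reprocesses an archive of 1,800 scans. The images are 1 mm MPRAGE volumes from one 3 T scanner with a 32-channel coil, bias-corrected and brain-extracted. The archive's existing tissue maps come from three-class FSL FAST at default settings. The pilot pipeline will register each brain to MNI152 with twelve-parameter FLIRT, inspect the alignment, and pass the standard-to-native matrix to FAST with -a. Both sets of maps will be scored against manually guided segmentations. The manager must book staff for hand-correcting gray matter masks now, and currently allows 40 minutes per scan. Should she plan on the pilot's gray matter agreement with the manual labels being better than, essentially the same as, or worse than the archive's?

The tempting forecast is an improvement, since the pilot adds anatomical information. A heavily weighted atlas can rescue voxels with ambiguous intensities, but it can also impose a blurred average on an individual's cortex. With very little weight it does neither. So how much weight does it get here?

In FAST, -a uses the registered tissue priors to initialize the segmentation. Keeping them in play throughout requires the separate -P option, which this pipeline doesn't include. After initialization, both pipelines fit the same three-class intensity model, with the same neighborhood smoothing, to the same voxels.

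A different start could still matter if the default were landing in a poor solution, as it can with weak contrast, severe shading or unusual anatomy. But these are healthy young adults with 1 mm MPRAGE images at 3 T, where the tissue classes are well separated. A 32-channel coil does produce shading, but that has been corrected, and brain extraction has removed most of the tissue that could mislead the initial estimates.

All of this argues that the archive's maps are reasonable. To call the pilot equivalent, I would also have to assume that FAST reaches the same answer from the atlas start. Sharing a model does not ensure that, because the fitting is local and stops after a set number of iterations. Nothing stated about these scans tests the assumption, and from the description alone I might well have guessed that the difference would fade.

Here the experimental record has to supply what deduction cannot. Initializing FAST with standard MNI priors leaves a bias in the final maps, even in young adults, and gray matter agrees less well with manual labels than it does without priors. The error appears to run towards excess white matter at the expense of gray. That record is limited, so the size of the loss on this scanner remains open.

The manager should plan on worse agreement. She should book no less than the present 40 minutes per scan and arrange cover for probable overruns. Having an editor correct both versions of the first three or four scans, in mixed order and against the clock, will show how much cover is needed. The 1,800 archived maps should stay as they are while the pilot is scored.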